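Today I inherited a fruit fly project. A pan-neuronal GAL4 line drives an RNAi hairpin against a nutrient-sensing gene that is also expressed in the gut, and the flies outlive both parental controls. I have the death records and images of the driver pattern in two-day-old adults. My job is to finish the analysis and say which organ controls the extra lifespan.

My images cover only the start of these lives, and specificity can change with age. In worms, "neuronal" *rab-3* transgenes can reach the intestine by about adult day 5, and *rab-3p::sid-1* animals can respond to gut RNAi. That evidence is narrow and doesn't establish anything about my driver, so I'll check it. Parental controls can't help, since neither combines driver and hairpin. I'll measure reporter expression and silencing across tissues in young, middle-aged and old flies, then test gut knockdown directly. Until then, my answer is neurons, another tissue or both.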